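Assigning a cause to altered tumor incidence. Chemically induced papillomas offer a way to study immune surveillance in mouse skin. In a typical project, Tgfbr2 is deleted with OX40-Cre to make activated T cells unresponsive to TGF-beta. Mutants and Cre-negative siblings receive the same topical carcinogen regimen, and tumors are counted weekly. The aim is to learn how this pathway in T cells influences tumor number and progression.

Papillomas grow from keratinocytes, and OX40-Cre is extensively active in epidermis and hair follicles before any treatment. The tumor cells may thus lack the receptor too. Comparing siblings mixes altered immunity with altered epithelial growth.

The remedy is to induce tumors in skin that has never carried Cre. Irradiate congenically marked, Cre-negative mice and supply marrow from Cre-positive donors that are either flox/flox or wild type at Tgfbr2. Start carcinogen treatment after eight to twelve weeks, once chimerism is confirmed. Rag-deficient recipients remove masking by host T cells, and transfer of plentiful purified T cells excludes other blood lineages. Mutant and control recipients of wild-type marrow reveal the epithelial contribution. An effect of T cell deletion should depend on the donor's genotype.

The recombined fraction of epidermis has not been quantified, and sensitivity varies among alleles. Examine healthy skin with a Rosa26 reporter and test sorted keratinocytes and T cells for Tgfbr2 deletion. Until keratinocytes are shown to be spared, interpret intact animals as knockouts in both tissues.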